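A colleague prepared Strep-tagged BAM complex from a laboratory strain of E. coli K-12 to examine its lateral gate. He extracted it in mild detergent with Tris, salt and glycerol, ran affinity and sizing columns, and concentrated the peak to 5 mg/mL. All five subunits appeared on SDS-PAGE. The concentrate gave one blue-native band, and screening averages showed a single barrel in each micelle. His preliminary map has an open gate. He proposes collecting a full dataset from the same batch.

His proposal is sound. An open gate in a detergent-purified barrel complex deserves a moment's thought, because the related mitochondrial machinery can form inverted dimers through exposed edge strands, with both gates open. That problem shows up as a heavier native band and as particles containing two barrels. It would justify trying a fresh purification with 200 mM arginine from solubilization through affinity elution, followed by size exclusion without it.

Here, however, the concentrated sample runs as one species and each micelle holds one barrel. There is no partner complex holding the gate open and no pairing to suppress. An additive screen or a repeat purification would spend time and protein without addressing any fault in this batch.

He should proceed in the ordinary way.

1. He should keep his current buffer and use the screened grids if they have enough suitable ice. Otherwise, he should freeze more from the same concentrate.
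2. He should check that the particles cover a useful range of views, then collect the full dataset.
3. After motion correction and contrast transfer function estimation, he should pick particles and remove ice, empty micelles and damaged complexes by two-dimensional classification.
4. He should generate an initial model and classify in three dimensions, allowing for more than one gate conformation.
5. He should refine each well-supported class with independent half-sets and inspect the local resolution around the gate.
6. He should build and validate the model, assigning the gate strands only where the density supports them.

If the gate remains open after refinement, he can report an open conformation of the individual BAM complex, stating the detergent conditions as he would for any membrane protein structure.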